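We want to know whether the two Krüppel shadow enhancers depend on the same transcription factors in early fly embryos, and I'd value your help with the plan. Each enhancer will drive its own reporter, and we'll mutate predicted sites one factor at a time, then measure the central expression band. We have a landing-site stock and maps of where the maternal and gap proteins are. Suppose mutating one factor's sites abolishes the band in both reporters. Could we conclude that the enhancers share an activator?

You could conclude that both require those sequences. One enhancer might use them for activation while the other uses them to restrain a repressor, and the single mutants would look alike.

The second arrangement is known from embryo reporters of the even-skipped stripe 2+7 enhancer. There, stripe 2 disappears when predicted Caudal sites are mutated and fades slightly when Hunchback sites are mutated, but it reappears when both are. The Caudal-site sequences stop Hunchback from repressing. Its reach beyond that enhancer isn't established, so test each of yours separately.

1. Use your protein maps to choose candidates that are present in the cells of the band, repress elsewhere and have predicted sites in the enhancer. Keep a candidate even if its single mutant barely changes, since a blocked repressor would behave that way.

2. For each enhancer and candidate, assemble four reporters: wild type, required sites mutated, candidate sites mutated, and both mutated. Check for overlapping motifs so that you know what else each substitution could damage.

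3. Put every construct at the same landing site. Measure the band's level and borders in embryos of matching age.

4. Compare the double with the silent single mutant to see whether expression returns.

5. Compare the candidate's single mutant with the wild type. Infer counter-repression, meaning that the required sequences block the repressor, if expression returns in step 4 and does not increase here. An increase in both comparisons could simply mean that you removed an ordinary repressor's sites.

6. If a double stays silent, record the sites as required. They may activate or block a repressor you haven't tried, so two failed rescues do not demonstrate a shared activator.

Finally, set the two enhancers' results side by side. If the same candidate meets both conditions in each, report that they share sequences that block repression through that candidate's sites. If it does so in only one, report the shared requirement and the difference in rescue.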